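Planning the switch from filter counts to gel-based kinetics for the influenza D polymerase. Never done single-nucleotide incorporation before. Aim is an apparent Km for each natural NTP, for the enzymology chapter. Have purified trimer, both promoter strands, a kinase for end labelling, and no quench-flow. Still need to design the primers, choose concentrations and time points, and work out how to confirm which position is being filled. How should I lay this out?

I'd use hand-quenched time courses with a 5′-labelled primer, getting one NTP working first. I'd screen primers overlapping the template's 3′ end by two to four bases, since the active site, more than duplex stability, sets the useful overlap. Then I'd make each NTP the next addition in turn, using template variants or a short walk with other NTPs. The following base should differ, and variants need an activity check because they can disturb the promoter.

My starting mix would be 200 nM trimer, 250 nM of each promoter strand (5′ strand loaded first) and 50 nM primer, with 5 mM magnesium at 30 °C. A pilot at 0.1, 1, 10 and 100 µM NTP, sampled from 15 seconds to 20 minutes into formamide and EDTA, would set the range. If that's too fast, I'd cool all reactions.

To confirm position, I'd run no NTP, each NTP alone and stepwise combinations up to all four on a 20% urea gel. Only the correct NTP should give efficient +1, and its 3′-deoxy version should block further extension. Missing product in combinations could mean competing de novo initiation, or possibly an NTP displacing a primer that pairs too far in, so I'd try a shorter overlap.

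Then I'd use eight concentrations spanning 0.1 to 10 times the midpoint, in triplicate, with four time points below 20% extension, and fit initial rates to a hyperbola. With enzyme in excess, I'd report the apparent Km as a half-saturation constant under those conditions, since primer loading may limit the rate.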